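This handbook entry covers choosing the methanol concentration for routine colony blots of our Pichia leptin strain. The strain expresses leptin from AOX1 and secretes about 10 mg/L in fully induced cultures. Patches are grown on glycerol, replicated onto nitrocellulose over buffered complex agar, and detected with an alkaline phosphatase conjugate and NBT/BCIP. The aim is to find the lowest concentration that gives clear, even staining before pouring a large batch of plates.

Run an ordinary methanol titration and read the dose directly from the membranes. That reading can fail with strains secreting around a gram per liter, whose uninduced output may be enough to saturate the stain. This strain makes about a hundredth as much, so expect background staining without methanol and a visible response as the dose rises.

1. Pour plates at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. The close spacing at the low end covers the range in which a weak secretor is likely to become visible.
2. Replicate the leptin strain and the usual empty-vector strain onto each membrane. Keep the patches similar in size so that differences in cell number do not mimic a dose effect.
3. Incubate all plates for the same time, keeping the methanol-free plate separate because vapor can carry between plates.
4. Wash the cells off before adding antibodies. Their phosphatases would otherwise convert the substrate and add color unrelated to leptin.
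5. Develop all membranes together and stop them together, so that their intensities can be compared. Watch from the start, because color can appear within 30 seconds.
6. Confirm that the empty-vector patches are pale. Color there points to residual phosphatase or nonspecific antibody binding, which should be corrected before reading the series.
7. Choose the lowest dose that gives clear, even staining. Expect the signal to emerge over roughly 0.05–0.2% and a working dose near 0.2–0.3%. These figures are only a guide from limited experience, so follow your own membranes if they differ.
8. Record the dose, incubation time and development time, and pour the batch. Keeping these fixed makes later blots easier to compare.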